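A geneticist running a pooled screen naturally assumes that twice the generations means twice the log change in each strain's abundance. But that proportion can fail, for uncertain reasons, and dividing by generations then produces false hits in every replicate.

A chemist studying pollutant uptake by plastics just as naturally draws one exponential through zero. An early burst then swells the rate constant, by different amounts in different plastics. Both have dictated part of the answer, and the remainder bends to compensate. Try this one.

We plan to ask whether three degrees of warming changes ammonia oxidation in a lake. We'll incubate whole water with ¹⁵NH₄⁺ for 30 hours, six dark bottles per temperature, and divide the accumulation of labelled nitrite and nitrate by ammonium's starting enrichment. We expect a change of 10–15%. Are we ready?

What have we dictated? Constant enrichment. That is our fixed proportion, our forced origin, and the rate is what bends. Microbes keep returning unlabelled ammonium to the water, so we underestimate oxidation. If warm bottles recycle faster, we could miss a stimulation or invent a slowdown, with the geneticist's agreeing replicates and the chemist's convincing fit.

So no, this calculation cannot establish so small a change. Apparent slowdowns like that can evaporate when you label nitrite instead, probably because the ammonium was unequally diluted. At both temperatures, pair labelled ammonium plus ordinary nitrite with the reverse, say 1 µM each in nutrient-rich water. Sample four times, calculate oxidation from the nitrite label's dilution, and see whether your warming effect is still there.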